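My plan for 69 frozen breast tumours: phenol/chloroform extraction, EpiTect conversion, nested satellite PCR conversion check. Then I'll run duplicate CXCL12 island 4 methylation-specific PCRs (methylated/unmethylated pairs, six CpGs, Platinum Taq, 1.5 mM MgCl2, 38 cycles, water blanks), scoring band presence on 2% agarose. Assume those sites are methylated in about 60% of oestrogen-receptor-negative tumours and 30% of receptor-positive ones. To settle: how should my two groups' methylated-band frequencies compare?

Scoring band presence after 38 cycles could count occasional mispriming as methylation. However, six CpGs give good primer discrimination, conversion is checked, and duplicates and the unmethylated reaction expose most amplification failures. Remaining errors should affect both groups similarly. Even an illustrative 10% false-positive rate would only shift 60% and 30% to 64% and 37%, leaving the contrast intact.

Expect methylated bands about twice as often in receptor-negative tumours, roughly 60% versus 30%. Most samples will also give an unmethylated band from normal cells. Compare frequencies with Fisher's exact test. With 69 tumours, the 30-point gap has a standard error of roughly 12 points, so significance is not guaranteed.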